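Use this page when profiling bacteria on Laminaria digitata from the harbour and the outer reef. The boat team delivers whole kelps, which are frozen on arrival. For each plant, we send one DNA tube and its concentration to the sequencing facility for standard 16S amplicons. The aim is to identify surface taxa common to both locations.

1. Thaw and evenly divide 5 g of blade, taken away from the basal growth zone. Leave the surface unrubbed, as swabs pick up damaged host cells whose chloroplasts compete for reads.
2. Loosen the biofilm with a two-hour shake (25 °C, 180 rpm) in sterile phosphate-buffered saline plus 1% BFR Peroxyvir detergent–enzyme cleaner. Test any replacement, because DNA from burst bacteria will not pellet.
3. Sediment kelp debris at 300 × g for 15 minutes. Transfer the supernatant and harvest its cells at 10,000 × g for 10 minutes at 4 °C.
4. Start with QIAamp Fast DNA Stool for extraction. **Choose for inhibitor removal rather than yield.** Alginate can make plentiful DNA sequence badly, and bead-beating soil kits can increase chloroplast carryover.
5. Amplify even barely measurable extracts neat, at 1:10 and at 1:100. If only dilutions work, inhibitors remain, so purify further.
6. Submit reagent blanks, since scant DNA magnifies contaminants. The kit advice has limited backing, so confirm bacterial read counts and shared taxa on triplicates before processing everything.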